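Reading hastily, I would have taken an MRI estimate of axon radius as sound because a second scan reproduces it. Yet two formulas that ought to agree can give different radii from the same scan, each reproducibly. Signal from glial cells is possibly to blame. What I take from this is that a method's agreement with itself doesn't measure its distance from other reasonable methods.

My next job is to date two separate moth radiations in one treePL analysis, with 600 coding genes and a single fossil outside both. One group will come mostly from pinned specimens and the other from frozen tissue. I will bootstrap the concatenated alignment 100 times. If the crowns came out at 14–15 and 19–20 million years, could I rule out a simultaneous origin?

Those intervals would show only one procedure agreeing with itself, leaving any error that it consistently makes uncounted. Bootstraps are my rescans, and the pipeline is my formula. If it treats patchy sequences differently from complete ones, I could mistake a processing effect for five million years of history.

Alignment and filtering choices, together with assembly, can move treePL ages by more than that proportion without changing the backbone. I know this only for one plant family, so moths need their own test. I'll re-date ordinary and codon-aware alignments at 15%, 50% and 80% gene completeness, keeping the fossil and node-defining taxa fixed and refitting branch lengths and smoothing. I'll report each crown's spread, and claim separate times only if the gap survives throughout.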